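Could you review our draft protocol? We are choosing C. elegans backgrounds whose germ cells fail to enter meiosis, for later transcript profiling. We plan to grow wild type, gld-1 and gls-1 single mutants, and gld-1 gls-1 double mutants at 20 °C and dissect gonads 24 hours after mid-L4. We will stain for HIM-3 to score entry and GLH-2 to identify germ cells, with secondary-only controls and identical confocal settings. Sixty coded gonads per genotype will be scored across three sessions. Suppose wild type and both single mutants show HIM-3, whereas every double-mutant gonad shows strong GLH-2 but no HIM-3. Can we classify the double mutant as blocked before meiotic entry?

The observation is that double-mutant germ cells lack detectable HIM-3, and the proposed inference is that they never entered meiosis. The technical explanations come first. Staining in wild type and both single mutants shows that the HIM-3 antibody works. Strong GLH-2 shows that germ cells are present and accessible to antibodies. Sixty coded gonads across three sessions make sampling error or scoring bias implausible, and a day after mid-L4 is well beyond the normal onset of meiosis.

The remaining step requires that any cell entering meiosis in this genotype would make HIM-3. That is less secure. HIM-3 is a chromosome axis component, and cells can enter meiotic prophase without it, as him-3 mutants do. Moreover, both mutated genes regulate germline mRNAs after transcription. GLD-1 is an RNA-binding translational regulator, and GLS-1 works with the cytoplasmic poly(A) polymerase GLD-4. Their combined loss could therefore prevent HIM-3 from accumulating while other parts of the meiotic program begin. Whether they control HIM-3 in this way is a conjecture here, but the single mutants cannot exclude it, since redundant control of the marker would produce exactly the same pattern as redundant control of entry. GLH-2 cannot decide either, because it marks both mitotic and meiotic germ cells.

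A true entry block is biologically plausible, given the parallel pathways that promote meiosis. However, more HIM-3 staining would never separate the two readings, and choosing wrongly would mean profiling early meiotic cells as though they were premeiotic.

The double mutant should therefore not yet be classified as blocked before entry, since there is a real risk that it has lost the marker while still starting meiosis. Before profiling, stain the same genotypes for a HIM-3-independent sign of entry, such as SUN-1 phosphorylated on serine 8, with DAPI to assess nuclear morphology and exclude dividing cells, which can also carry that signal. The classification is justified if that signal is also absent from nondividing nuclei and they retain a progenitor appearance throughout the gonad.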